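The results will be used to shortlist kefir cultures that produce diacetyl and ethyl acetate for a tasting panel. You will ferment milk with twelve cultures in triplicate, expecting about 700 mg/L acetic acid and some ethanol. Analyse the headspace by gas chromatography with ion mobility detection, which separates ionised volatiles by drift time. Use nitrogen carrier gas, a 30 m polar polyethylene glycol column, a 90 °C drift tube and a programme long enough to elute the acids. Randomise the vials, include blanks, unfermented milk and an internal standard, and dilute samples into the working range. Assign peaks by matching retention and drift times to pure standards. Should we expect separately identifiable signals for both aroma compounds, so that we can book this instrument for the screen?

At 700 mg/L, acetic acid could outweigh the aroma compounds a hundredfold or more, which matters in a detector where volatiles compete for limited charge. However, its air-to-water partition ratio is only around one in 100,000, against roughly one in 2,000 for diacetyl and one in 150 for ethyl acetate. With the targets at a few milligrams per litre, their headspace levels should be broadly comparable to the acid's. On polyethylene glycol, the acid also has a retention index near 1,450, far beyond ethyl acetate near 890 and diacetyl near 980. It arrives after both have gone, and the long programme limits carryover.

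Ethanol is closer, at about 930, and could dominate the headspace. Still, gaps of 40 to 50 index units should mean tens of seconds on a 30 m column, compared with peaks several seconds wide. An overloaded tail might reach diacetyl, but dilution reduces that, and both targets have higher proton affinities than ethanol, which helps them compete for charge.

A nearer neighbour is 2-pentanone, which occurs in milk and can elute with diacetyl. I would expect tens of micrograms per litre, against milligrams of diacetyl from a useful producer, so even severalfold greater volatility should leave it the smaller signal. Drift time offers a second separation, and unfermented milk will show the background.

Could the targets be confused with each other? Their masses are 86 and 88, so their monomer ions may drift similarly, but they enter the detector about 90 index units apart. Any dimers or fragments formed at 90 °C will also appear with the pure standards, and working within range keeps those patterns interpretable.

Yes, I would expect separately identifiable signals for diacetyl and ethyl acetate, and I am quite confident of that with this column and these controls. Book the instrument and run the screen as planned.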